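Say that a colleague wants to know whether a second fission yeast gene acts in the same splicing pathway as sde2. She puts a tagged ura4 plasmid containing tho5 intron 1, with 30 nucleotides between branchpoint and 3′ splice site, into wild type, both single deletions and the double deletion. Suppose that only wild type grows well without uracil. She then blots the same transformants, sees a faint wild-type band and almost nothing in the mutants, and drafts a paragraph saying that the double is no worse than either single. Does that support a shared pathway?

That paragraph would mistake three nearly undetectable signals for three equal defects. The double mutant could make far less protein than either single and still look the same. The 30-nucleotide reporter suits growth tests, but it gives little spliced product even in wild type. The plates cannot settle the question either, since both singles already barely grow.

The most important change is to blot a reporter that leaves room for the signal to fall twice.

1. Put a graded tho5 series, with spacings of about 12, 21 and 30 nucleotides, into all four strains. The shortest is an efficiently spliced control for detection.

2. Spot fivefold dilutions at 30°C and read growth without uracil after three days, beside plates containing uracil. Keep the 30-nucleotide construct for showing that each single has a growth defect on this test.

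3. Use the 21-nucleotide construct for the protein comparison. Wild type and the sde2 deletion both grow with it, yet they differ more clearly on a blot. Grow all cultures with uracil while selecting for the plasmid.

4. Load a dilution series of wild-type extract carrying the efficient reporter on the same gel. The best spacing for the second deletion is unknown, so confirm that both singles lie well within the measurable range. If either does not, try a somewhat more efficient construct in all four strains.

5. Subtract background, correct for loading and express each mutant as a fraction of wild type carrying the same reporter. Repeat with independent transformants.

6. Compare the double with each single and with the product of the two single fractions, a common expectation for independent effects. That product must also be within the measurable range. Begin any supporting RT–PCR with the intermediate construct.

She should set the paragraph aside and repeat the blot this way, arguing for a shared pathway only if the double matches the more severe single where a further drop would have been visible.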